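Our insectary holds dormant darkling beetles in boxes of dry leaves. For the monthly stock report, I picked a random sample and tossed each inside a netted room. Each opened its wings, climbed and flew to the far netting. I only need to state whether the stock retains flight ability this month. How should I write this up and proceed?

Report that the stock retains flight ability, giving the number that flew, the number tossed and the date. Tossing misleads when dormant beetles are able to fly but don't respond, and their stillness gets read as incapacity. That is when a wet tile surrounded by water is useful for prompting species that avoid wetness. Yours climbed and crossed the room, which demonstrates flight directly, so no additional test is needed. Carry on tossing a random sample monthly under the same conditions, and make no claim about endurance.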